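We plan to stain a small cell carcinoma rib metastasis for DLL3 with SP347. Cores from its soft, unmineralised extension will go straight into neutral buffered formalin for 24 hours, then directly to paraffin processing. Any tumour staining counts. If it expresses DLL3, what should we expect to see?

Best answer: Delayed fixation is the usual worry, but immediate immersion takes care of that.

A bone site also suggests harsh pretreatment, which can add signal as well as erase it. With SP347, 24–48 hours in formic/hydrochloric acid can weaken true staining and, for unknown reasons, make negative cells stain at the membrane. Membranous-only results after that treatment are indeterminate. However, that artefact requires the decalcification step, and your cores skip it entirely.

Expect granular cytoplasmic staining, possibly with some membranous staining alongside. Run your ordinary controls and score as you would any routinely fixed biopsy. If the tumour shows weak cytoplasmic staining or a mixed pattern, report it as positive under your rule.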